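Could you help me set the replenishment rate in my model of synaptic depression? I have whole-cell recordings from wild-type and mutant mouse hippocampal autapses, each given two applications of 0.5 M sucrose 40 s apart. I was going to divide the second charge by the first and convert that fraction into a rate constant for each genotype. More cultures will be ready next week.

Measure access resistance just before each application, dividing a 5 mV hyperpolarizing step by its peak capacitive current. Sucrose itself can roughly double this resistance by the second application, which reduces the driving force and would make your modeled refilling too slow. Evidence for that size is limited, so check it in next week's cells.

If both genotypes have similar resistance changes and current amplitudes, use the uncorrected ratios to compare their relative recovery. Don't convert them into absolute rate constants. Leave that parameter free, or constrain it with an optical measurement.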